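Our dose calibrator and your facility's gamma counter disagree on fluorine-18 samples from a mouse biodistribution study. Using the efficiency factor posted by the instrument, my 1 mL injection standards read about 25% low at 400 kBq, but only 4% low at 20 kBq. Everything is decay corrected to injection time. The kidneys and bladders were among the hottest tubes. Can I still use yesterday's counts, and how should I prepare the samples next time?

You can probably use most of them, but the hottest tubes need correcting. A shortfall that grows with activity is typical of dead time in the gamma counter. The 4% at 20 kBq is within ordinary calibration and geometry differences, whereas 25% is real count loss that would understate kidney and bladder uptake.

Sort yesterday's tubes by raw count rate, before decay correction, because the loss depends on activity when counted. Keep those at or below the rate of the 20 kBq standard. Calculate percent injected dose from the weak standards only, since using the 400 kBq standard would inflate the other tissues by about 30%. If you still have the hot tubes, recount them now for 5 to 10 minutes each, with a standard and a blank. After 24 hours, 400 kBq has fallen to about 45 Bq, which is still measurable with careful background subtraction.

Otherwise, count a fresh 1 mL standard of about 500 kBq every half hour for 10 to 12 hours, using the same tube type and protocol. Compare the observed rates with those extrapolated back from the late points, and use that curve to correct yesterday's raw rates. Check whether the software already applies a dead time correction so you don't apply it twice. Flag corrected values, and exclude any beyond the curve or near saturation. If the loss doesn't disappear as the source decays, check your dilutions and the calibrator's background and fluorine-18 setting.

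Next time, aim for under about 20 kBq per tube at counting. Make triplicate standards of 5 to 10 kBq by diluting an accurately measured stock, and keep tubes and fill heights similar to those of the tissues. Count the weak tissues first and let kidneys and bladders wait, as six hours gives about a tenfold drop. Dilute urine and count an aliquot, or measure very hot samples in the dose calibrator. Leave empty positions beside hot tubes, because 511 keV photons can spill into neighboring counts.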